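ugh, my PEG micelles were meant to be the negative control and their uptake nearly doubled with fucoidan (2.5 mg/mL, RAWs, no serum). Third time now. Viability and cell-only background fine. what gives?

Most likely it's the fucoidan itself. At 2.5 mg/mL in serum-free RAWs, it can raise uptake of bare PEGylated vesicles, and probably micelles too, so yours may well still be a good negative control. The mechanism is unknown, but you can check three possibilities:

1. It's activating the RAWs, directly or through endotoxin, and boosting nonspecific drinking. If fluorescent 70 kDa dextran uptake or TNF also rises, try less and a low-endotoxin grade.
2. It's clustering the micelles or helping dye escape. Run DLS in assay medium with and without it, including a fucoidan-only blank, and check for released dye by size exclusion. Use a covalent label if yours leaks.
3. The extra signal is stuck on the surface. If the increase persists at 4 °C, wash more thoroughly and confirm internalisation by confocal.

The same boost could hide blockade of your test particles. Next run, titrate 0, 25, 100, 500 and 2,500 µg/mL with a 30 minute preincubation on both test particles and matching bare controls, alongside a known scavenger ligand such as acetylated LDL. Add a top-dose arm washed out before the micelles go in: a lasting increase points to the cells.

Prefer a dose that blocks the ligand and leaves the micelles flat, but blocking protein-coated particles may take the full dose. There, compare each particle's background-subtracted fucoidan/vehicle ratio. If bare uptake rises, a fall in test uptake supports receptor involvement, no change may mean hidden blockade, and a similar rise gives no evidence of it. Don't use your twofold as a correction factor, since the boost may differ between particles.

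Confirm with an SR-A blocking antibody or knockdown. You can also try poly I at 50 µg/mL with poly C as its control.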